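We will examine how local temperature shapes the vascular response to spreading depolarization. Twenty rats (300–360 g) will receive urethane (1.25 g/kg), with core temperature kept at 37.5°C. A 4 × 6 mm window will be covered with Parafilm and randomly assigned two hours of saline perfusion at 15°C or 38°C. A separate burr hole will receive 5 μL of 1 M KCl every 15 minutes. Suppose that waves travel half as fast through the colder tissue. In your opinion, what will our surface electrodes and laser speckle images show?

I start with the Parafilm, since it does more than cover the brain. It insulates electrically, so the electrodes must sit beneath it. It also scatters light, adding static speckle that blurs small vessels and compresses apparent flow changes. To hide a wave, though, it would have to obscure a large flow change spanning millimetres, which is unlikely with thin film lying flat on wet tissue. It passes heat adequately and limits the saline's washout of cortical ions.

Next I consider what else cold saline does. It will probably lower resting metabolism and flow, so a smaller absolute hyperaemia could look equal or larger as a percentage. That matters for amplitude, and I would keep a precooling baseline, but it will not alter arrival times. Urethane permits spreading depolarization and is common to both groups, while the KCl acts at its own burr hole and should keep triggering waves.

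I expect the electrodes to show negative DC shifts with suppressed spontaneous activity in both groups, with twice the delay between sites within the cooled tissue. As a rough illustration, slowing from 4 to 2 mm per minute lengthens a 2 mm crossing from 30 to 60 seconds. Speckle should show a matching, mainly hyperaemic front moving at half speed. Because cooling also slows ion pumping, each depolarization and flow response will probably last longer, and fewer closely spaced waves may enter the window. Those changes need not be twofold, and halved speed does not imply halved amplitude.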